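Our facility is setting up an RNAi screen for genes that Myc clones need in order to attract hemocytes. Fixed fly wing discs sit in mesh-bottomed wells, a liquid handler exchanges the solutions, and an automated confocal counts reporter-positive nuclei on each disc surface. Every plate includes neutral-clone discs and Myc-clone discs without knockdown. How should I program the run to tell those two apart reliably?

Each count combines a fluctuating load of loose hemocytes with recruits that apparently adhere better, and your dispenser determines which survive. No washing masks recruitment, while forceful washing removes it. Run both controls through zero to five 10-minute cycles with slow dispensing and gentle rotation. Select the setting that leaves neutral discs consistently sparse and Myc discs still occupied, expecting three or four cycles, and freeze it for the screen. Do not correct for the neutral discs' greater loss, since that creates your signal. Experience elsewhere is mixed, so validate on a separate plate.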